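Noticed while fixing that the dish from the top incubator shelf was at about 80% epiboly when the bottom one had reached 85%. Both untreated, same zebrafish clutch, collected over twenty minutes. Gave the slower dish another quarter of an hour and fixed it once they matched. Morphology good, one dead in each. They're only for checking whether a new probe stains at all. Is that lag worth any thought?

No, that lag is normal. The gap between 80% and 85% epiboly is roughly twenty to thirty minutes of development, about the same as your collection window and close to the limit of staging by eye. A slightly cooler top shelf could also produce it.

Matching them by stage was the right thing to do, and good morphology with one death per dish is reassuring. Go ahead with the probe test, pooling the two lots if that's convenient.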